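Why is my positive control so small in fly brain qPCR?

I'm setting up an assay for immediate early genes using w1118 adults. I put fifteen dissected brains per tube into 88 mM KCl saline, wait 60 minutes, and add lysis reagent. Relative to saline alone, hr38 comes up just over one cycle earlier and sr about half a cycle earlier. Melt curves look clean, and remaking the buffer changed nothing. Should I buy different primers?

Try a longer incubation first. Those shifts are about what an hour of KCl should give, roughly 2.5-fold for hr38 and 1.5-fold for sr. The familiar 60-minute wait fits optogenetic and thermogenetic activation. Potassium depolarizes neurons promptly, but the mRNA response lags, and nobody knows why.

Leave the brains in KCl for a full 90 minutes and lyse them straight away. Run a 90-minute saline tube and a freshly dissected sample alongside, and judge mainly by hr38. The peak isn't well mapped, so add a 120-minute pair if you have enough brains.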